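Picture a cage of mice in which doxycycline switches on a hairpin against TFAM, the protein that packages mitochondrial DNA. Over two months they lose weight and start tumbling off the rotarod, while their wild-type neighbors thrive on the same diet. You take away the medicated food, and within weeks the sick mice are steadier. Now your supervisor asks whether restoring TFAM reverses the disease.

A quick yes could credit TFAM with the benefit of stopping an antibiotic. Doxycycline slows mitochondrial translation, which weakened mice may feel when their healthy neighbors don't. Comparing genotypes therefore can't tell you why they recovered.

So keep feeding the drug. Randomly give sick mice either empty vector or hairpin-resistant TFAM, tuned to approximately normal levels, and run withdrawal alongside. If the TFAM group beats empty vector, you have evidence of rescue.

Is the drug always a problem? The evidence is slight, and labs disagree. Check by dosing mice depleted of TFAM another way.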